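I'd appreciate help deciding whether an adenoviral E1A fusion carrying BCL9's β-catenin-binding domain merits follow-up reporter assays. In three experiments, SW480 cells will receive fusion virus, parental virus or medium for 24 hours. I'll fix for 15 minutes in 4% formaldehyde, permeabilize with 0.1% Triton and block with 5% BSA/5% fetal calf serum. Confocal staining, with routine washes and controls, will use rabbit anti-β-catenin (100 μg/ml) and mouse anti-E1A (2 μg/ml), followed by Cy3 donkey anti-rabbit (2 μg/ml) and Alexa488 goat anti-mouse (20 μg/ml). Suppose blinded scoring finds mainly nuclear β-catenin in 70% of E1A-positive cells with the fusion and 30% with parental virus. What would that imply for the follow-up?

My first thought is whether the staining could invent this difference. The anti-β-catenin is concentrated at 100 μg/ml, and the Alexa488 secondary is generous, so some nonspecific signal is possible. But diffuse background should be similar with both viruses and would tend to blur the contrast. To turn 30% into 70%, it would have to be both nuclear and specific to the fusion. Neither secondary targets the other's host species, the blocking is ample, and medium-only cells and routine omission controls would reveal false E1A staining or spillover into Cy3. I don't see a credible artefact there.

I also wonder about the baseline, since SW480 cells have truncated APC and already carry abundant β-catenin, some of it nuclear. Still, 30% leaves plenty of room for an increase, and comparing E1A-positive cells in both groups accounts for infection itself. E1A is nuclear, so retention of β-catenin through the added domain makes mechanistic sense.

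I would read the result as evidence that the fusion shifts β-catenin towards the nucleus, and I would go ahead with the reporter assays. Location alone doesn't establish activation, so TOPflash against FOPflash, with parental virus at matched infection, is the right next step.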